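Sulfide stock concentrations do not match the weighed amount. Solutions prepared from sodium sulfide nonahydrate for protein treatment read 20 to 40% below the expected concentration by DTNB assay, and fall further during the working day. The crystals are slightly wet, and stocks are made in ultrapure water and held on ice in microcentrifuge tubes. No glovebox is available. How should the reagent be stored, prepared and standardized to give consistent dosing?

Wet crystals probably explain much of the initial shortfall, since you are weighing water and oxidation products. The later decline comes from oxidation and escaping H2S. Buy a fresh, small bottle and store portions tightly sealed at 4 °C, warming them before opening. Meanwhile, choose clear, colorless crystals, rinse briefly with degassed water, blot dry and weigh immediately. Work in a fume hood, away from acids.

Sparge water with nitrogen or argon for 30 minutes, including 100 µM DTPA to bind trace metals if your protein tolerates it. Then prepare about 100 mM sulfide in a nearly full glass septum vial. Leave it unbuffered, because its alkalinity retains sulfide, and do not sparge it again. Keep it on ice, withdraw with a gastight syringe, and remake daily. Dilute just before use and treat proteins in closed tubes with little headspace, checking the final pH.

Dose by measured concentration. Dilute in degassed 10 mM NaOH, then add directly to excess DTNB buffered at pH 7.5 to 8, aiming for 10 to 30 µM sulfide. Each sulfide releases two TNB, so use about 28,300 per molar per centimeter at 412 nm.

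Recheck before each experiment and replace stocks that have fallen by 10%. If fresh crystals still read low, test the DTNB against fresh cysteine and cross-check the stock by iodometric titration.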